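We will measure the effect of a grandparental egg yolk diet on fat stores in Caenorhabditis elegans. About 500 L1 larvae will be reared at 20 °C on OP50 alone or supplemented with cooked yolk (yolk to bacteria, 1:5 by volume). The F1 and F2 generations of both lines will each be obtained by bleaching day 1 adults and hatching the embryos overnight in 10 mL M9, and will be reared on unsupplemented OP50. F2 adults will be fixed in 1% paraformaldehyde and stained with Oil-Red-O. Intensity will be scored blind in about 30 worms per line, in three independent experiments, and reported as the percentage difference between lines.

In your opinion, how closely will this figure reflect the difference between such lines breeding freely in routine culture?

Both lines go through the same bleaching and hatching, so my question is whether they respond to that handling alike. Freely breeding worms hatch onto food, whereas these go hungry twice, and a shared treatment only cancels if it doesn't interact with ancestral diet.

The fast is the most plausible place for an interaction. Embryos from yolk-fed mothers might carry larger reserves and tolerate it better, or starvation might weaken an inherited signal. However, embryonic development takes up much of the night, leaving roughly several hours to half a day of arrest. L1 larvae recover readily from that, and pronounced lasting effects generally follow days of starvation. The F2 worms then build nearly all their adult fat from plain OP50. To change the answer, this brief fast would have to create or erase much of the inherited difference, which seems unlikely.

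I also wonder about sampling only day 1 embryos, since young mothers provision their eggs less generously than older ones. But maternal age is matched, and early progeny contribute disproportionately to a growing culture anyway. Bleaching also helps by stopping yolk from being carried over onto later plates.

That leaves the stain. Any background common to both lines cancels in a subtraction but stays in the denominator of a percentage. If it made up a fifth of the control signal, a true 25% increase would read as 20%. That is a modest compression, which background correction should reduce.

I expect the figure to be a reasonable guide to the difference between well-fed, freely breeding F2 lines, with the same direction and broadly similar size when adults are compared at the same stage. I would keep the design, hold the hatching time constant, and report a percentage difference in Oil-Red-O staining, without extending it to later generations or to plates that have run out of food.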